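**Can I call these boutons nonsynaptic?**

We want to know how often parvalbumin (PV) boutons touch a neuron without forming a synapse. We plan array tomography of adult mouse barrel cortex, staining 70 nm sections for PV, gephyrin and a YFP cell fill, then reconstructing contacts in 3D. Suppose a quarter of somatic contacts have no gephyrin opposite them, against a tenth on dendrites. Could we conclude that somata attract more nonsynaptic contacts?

**Best answer**

Most people would ask about antibody penetration, but staining sections that thin takes care of it.

I'd look at how a single missing signal puts a contact in your negative category. Real cases often lack a feature that typical ones show, and if they cluster in one group, the scoring rule creates a group difference. In metabolite mass spectrometry, a default intensity filter can erase the faint companion ions that software needs to assign a mass, so compounds that are present go unassigned.

Your required companion is gephyrin, which is undetectable at roughly a fifth to a third of real somatic PV synapses and about a tenth of dendritic ones. You could get your supposed result even if every contact were a synapse.

So no, you need a definition that doesn't depend on gephyrin. Add synapsin or VGAT, plus GABA-A receptor α1. Accept a PV contact containing the presynaptic marker and facing a receptor punctum on the filled cell, starting with a maximum gap of 0.15 µm. Shift the receptor channel to estimate chance pairings. Since α1 may also miss synapses, measure its false negatives separately on somata and dendrites, ideally against electron microscopy, before calling the remainder nonsynaptic.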